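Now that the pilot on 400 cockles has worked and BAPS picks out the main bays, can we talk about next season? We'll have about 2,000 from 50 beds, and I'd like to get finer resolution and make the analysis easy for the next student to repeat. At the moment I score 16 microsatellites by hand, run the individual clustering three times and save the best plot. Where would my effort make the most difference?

I'd put most effort into repeatable genotyping, since scoring errors and null alleles can swamp the faint differences between cockle beds.

- Fix allele bins, automate calls and review them by eye. Put reference animals on every plate, retype 5 to 10% blind, and screen for nulls.
- Sample about 40 per bed, recording coordinates and age, because cohorts can differ genetically.
- Use BAPS group clustering by bed, with and without the spatial prior. Run ten replicates each at upper limits of 10, 20 and 30, choosing by logML.
- When clustering 2,000 individuals, low limits start the search coarsely and can hide small groups. Raise the limit, into the hundreds if needed, until logML matches or beats the nonspatial bed result and stops improving.
- Script the file preparation and plots, and archive inputs, settings and versions.

If pilot FST within bays is indistinguishable from zero, trial a few thousand SNPs on a subset before committing, as extra microsatellites are unlikely to help much.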